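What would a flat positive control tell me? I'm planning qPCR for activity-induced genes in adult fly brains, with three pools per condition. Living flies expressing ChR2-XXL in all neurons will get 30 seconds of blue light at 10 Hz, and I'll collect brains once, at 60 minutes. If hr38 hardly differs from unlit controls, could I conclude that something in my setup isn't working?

Best answer. With a single collection at a conventional time, first ask whether you could simply be early. Slow successes resemble failures, much as rare sugar-binding phage stay undetected when selection ends after the usual few rounds. In fly brains this happens with high KCl, which needs about 90 minutes to induce activity genes well.

That trap depends on your preparation being slower than the one behind the convention. Yours is the very preparation that the hour suits. Pan-neuronal ChR2-XXL stimulation in living flies should raise hr38 many tens of times by then.

A flat result would therefore point to a real fault. Keep the 60-minute harvest and, if that happens, check the genotype, light delivery, RNA and primers.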